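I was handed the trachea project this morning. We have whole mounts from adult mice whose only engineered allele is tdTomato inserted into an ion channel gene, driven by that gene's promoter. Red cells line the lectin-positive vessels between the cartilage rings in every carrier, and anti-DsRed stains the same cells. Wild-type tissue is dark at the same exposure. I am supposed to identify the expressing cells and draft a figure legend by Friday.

Red tracheal vessels make me think of Ai65F. That stop-cassette reporter carries its own promoter and can produce real tdTomato in airway, bladder and gut vessels with no Flp present. With such a cross, I would call these vessels probable background and image reporter-only tracheas before suggesting either adult or embryonic expression. I would also worry that recombination might capture most expressing cells in one tissue and few in another.

But what drives the fluorophore here? It is the channel's own promoter, and there is no other engineered allele. These animals have no stop cassette to leak and no recombination step to fail. A driverless reporter control does not exist for this design. The dark wild-type tissue already deals with autofluorescence.

I can therefore do the ordinary job. I will inspect optical sections to place the red cells within the vessel wall, score their overlap with lectin in each animal, and show the wild-type panel alongside. My draft legend reads: "The channel knock-in reporter is expressed in lectin-positive vessels of the adult trachea."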